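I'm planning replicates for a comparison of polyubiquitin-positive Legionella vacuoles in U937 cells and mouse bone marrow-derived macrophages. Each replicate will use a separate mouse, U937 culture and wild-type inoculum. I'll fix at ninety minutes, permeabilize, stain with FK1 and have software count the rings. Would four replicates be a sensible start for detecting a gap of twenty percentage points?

Pseudoreplication would normally be my first question, but your separate animals and cultures answer it.

Before choosing a number, consider that your detector may have different sensitivity in the two groups. Finding a peak is harder on a high, uneven baseline, and repeating the measurement only makes the resulting bias more precise. Your baseline is FK1 staining of cytosolic polyubiquitin. If it is high in U937, the software could produce a convincing twenty-point deficit from missed rings alone.

Both hosts are usually scorable intact, with some 55–80% of vacuoles positive, but U937 masking is seen in some labs and not in others. Spend your first session checking. Infect each host with wild type and a dotA negative control, and view intact cells at one unsaturated setting.

If the strains separate cleanly, four replicates of at least 100 vacuoles per group is a reasonable provisional plan, with the final number depending on variation between infections. If cytosolic brightness buries the wild-type rings, schedule the replicates on vacuoles isolated from postnuclear supernatants of both hosts. Keep intact mouse coverslips alongside to reveal signal lost in handling, and isolated dotA vacuoles to reveal signal gained.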